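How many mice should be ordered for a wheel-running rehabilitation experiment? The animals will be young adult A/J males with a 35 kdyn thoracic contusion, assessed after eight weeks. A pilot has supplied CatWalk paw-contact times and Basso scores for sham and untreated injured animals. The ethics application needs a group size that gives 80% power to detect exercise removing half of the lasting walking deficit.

The answer depends mostly on which number represents the deficit, so begin with how the numbers arise.

1. The walkway records which paws touch the glass in each frame. This yields both the order of footfalls and the time spent on each paw combination.

2. Regularity index uses the order. Write the injured mean as the strain's baseline plus an injury effect, D. Only D is available for rehabilitation to reverse.

3. In A/J mice, the baseline is already around 50%. Subtracting injured scores from a textbook 95% therefore adds roughly 45 imaginary points to D. Against A/J shams, D may be near zero. Print position and stride length also start out abnormal, so they offer no remedy.

4. Contact durations can still change when order is irregular, because an injured mouse can redistribute its weight. For A/J, take girdle support as primary: G = 100 × time on only both forepaws or only both hindpaws / total time analyzed. Take the corresponding four-paw percentage as secondary.

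5. Average G over at least three uninterrupted crossings for each pilot mouse. Estimate D as the injured mean minus the concurrent sham mean, allowing either sign, and calculate the pooled between-mouse standard deviation, SD.

6. Slower walking increases multi-paw support, so check that D survives speed adjustment. If D is negligible while Basso scores remain depressed, suspect the readout and do not size the experiment on it.

7. For a target difference d, two-sided α = 0.05 and 80% power require n ≈ 2 × (1.96 + 0.84)² × (SD/d)², or about 16 × (SD/d)² per group.

8. Half the deficit means d = D/2, so each group needs about 64 × (SD/D)² mice, plus an allowance for losses.

Evidence for preferring girdle support is thin, so let the pilot confirm the choice and supply both D and SD.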